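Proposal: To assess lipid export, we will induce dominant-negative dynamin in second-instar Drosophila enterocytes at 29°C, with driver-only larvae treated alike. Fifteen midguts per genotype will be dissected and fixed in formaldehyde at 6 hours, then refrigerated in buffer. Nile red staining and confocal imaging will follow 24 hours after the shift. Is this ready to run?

Review: A readout a day after the trigger raises the possibility that the effect will have passed. Transcripts initially suppressed by blocking protein synthesis, for example, can recover and look unaffected, probably through stress signalling and lost feedback.

Such erasure needs living cells throughout the interval. In larvae left under dynamin inhibition, the droplets gained in 3–6 hours are strongly reduced by 24, possibly because uptake fails while consumption continues. Your guts are fixed at 6 hours, which stops their metabolism while they are loaded.

The images will therefore record the six-hour state, which is the one needed to study export. Fix, refrigerate and image the next day as written.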